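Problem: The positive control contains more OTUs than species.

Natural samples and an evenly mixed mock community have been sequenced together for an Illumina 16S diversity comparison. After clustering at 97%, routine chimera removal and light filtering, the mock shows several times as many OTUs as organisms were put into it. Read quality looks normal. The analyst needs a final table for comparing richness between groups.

Change the pipeline before touching the abundance cutoff, especially if you used QIIME 1 uclust. It can leave false OTUs in the hundreds, whereas UPARSE, mothur and denoisers typically leave around a dozen or fewer. Strip out PhiX and other off-target reads before rerunning.

Trace whatever surplus remains. A sequence whose segments match different mock references indicates a chimera that escaped detection. One that matches another library suggests contamination, which new software will not cure. Make sure every expected member is recovered too.

Resist filtering harder until the count looks right. The mock's high-abundance members will withstand this, but the many sparse members of natural communities will not.

Instead, exclude whole-table singletons and doubletons, and start with a minimum summed count of total reads × 0.00005. Review per-sample retention at stricter and looser settings with group identities concealed. Reduce the minimum if plausible, locally abundant OTUs are lost, which is likelier in large studies. No setting fits all communities, so rarefy and confirm that your conclusion survives across the range.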